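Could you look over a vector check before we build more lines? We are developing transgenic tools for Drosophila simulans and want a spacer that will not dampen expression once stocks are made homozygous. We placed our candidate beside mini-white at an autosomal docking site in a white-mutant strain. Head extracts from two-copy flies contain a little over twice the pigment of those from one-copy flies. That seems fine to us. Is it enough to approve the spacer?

Hold off until you know what the vector does without the spacer. In D. melanogaster, mini-white homozygotes can have up to roughly ten times the pigment of heterozygotes, depending on position. Against such a baseline, your increase would mean substantial pairing-sensitive silencing. The evidence for that range is thin and may not transfer to simulans, so measure it directly.

1. Put the otherwise identical, spacer-free vector into the same docking site.
2. Raise heterozygotes and homozygotes of both lines together. Make replicate extracts of 30 to 50 heads, matching age and sex.
3. Divide the spacer line's heterozygote/homozygote pigment ratio by the spacer-free line's ratio, propagating all four errors. A result clearly above 1 reveals the silencing you want to avoid, while a result near 1 suggests little or none.
4. Record the four pigment values and calculate spacer-free pigment divided by spacer pigment at each zygosity. This catches repression that affects both equally.

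Before approving the spacer for general use, repeat this at several docking sites, each with its own spacer-free line.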